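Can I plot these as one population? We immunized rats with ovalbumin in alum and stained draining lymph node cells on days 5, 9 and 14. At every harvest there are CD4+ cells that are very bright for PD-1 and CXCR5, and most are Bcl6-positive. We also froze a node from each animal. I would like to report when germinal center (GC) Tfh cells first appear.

Best answer: Reporting day 5 could date them too early. In influenza-draining mouse nodes, that gate fills before GCs exist, with cells carrying only as much Bcl6 as intermediate PD-1+ CXCR5+ cells. The same gate is far brighter once GCs mature, which percent positive conceals.

Fix your gates and compare Bcl6 mean fluorescence in naive, intermediate and high cells at each harvest. Say "GC-Tfh" only when high clearly exceeds intermediate and your frozen nodes show GCs. Findings vary between labs, so check whether your rats actually show this rise.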